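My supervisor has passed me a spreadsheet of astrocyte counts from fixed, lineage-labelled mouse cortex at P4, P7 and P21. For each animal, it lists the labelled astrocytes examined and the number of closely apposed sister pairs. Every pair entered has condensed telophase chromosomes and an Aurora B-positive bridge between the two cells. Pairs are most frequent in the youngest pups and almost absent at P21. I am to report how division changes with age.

I will use these counts as a mitotic index and report that division declines. Close sisters mislead when they are scored by proximity alone, because later pairs separate less and can remain together long after dividing. These pairs all have telophase chromosomes and an Aurora B-positive bridge, so each was dividing at fixation. Counting each pair as one dividing cell in both totals, I will calculate 100 × dividing cells / labelled astrocytes examined, then compare ages with the animal as the replicate.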